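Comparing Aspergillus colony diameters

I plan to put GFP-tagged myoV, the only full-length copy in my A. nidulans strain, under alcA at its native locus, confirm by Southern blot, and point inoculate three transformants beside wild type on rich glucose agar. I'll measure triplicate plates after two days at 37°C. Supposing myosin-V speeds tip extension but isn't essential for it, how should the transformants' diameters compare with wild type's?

Let's ask what each ingredient does to these strains. Glucose feeds the fungus, but it also represses alcA through CreA. Since our only full-length myoV depends on that promoter, these plates deplete myosin-V in the transformants while wild type keeps making it. GFP hardly matters when so little fusion is made, and the agar and 37°C incubation are ordinary conditions shared by both.

Could the promoter leak enough to hide the effect? The rich supplements offer some alternative carbon, but we add no inducer, and glucose repression dominates. Glucose may fall beneath the colony centre, yet diameter is set by tips entering fresh agar. To erase the difference, leakage would have to supply nearly all the motor activity that extension needs. A trace might soften the defect, but full rescue is unlikely.

The inoculum also brings something along. If we raise conidia on permissive medium, they may carry some myosin-V, which could help the first germ tubes. Two days of growth dilutes that supply enormously, so it can affect only a small part of the final diameter.

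We should therefore see all three transformants form viable colonies that are clearly smaller than wild type's, and probably more compact. We would need a deletion strain to say whether that reduction equals the effect of complete loss. Matching plates of glycerol minimal medium, where growth should recover towards wild type, would tie the defect to repression.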